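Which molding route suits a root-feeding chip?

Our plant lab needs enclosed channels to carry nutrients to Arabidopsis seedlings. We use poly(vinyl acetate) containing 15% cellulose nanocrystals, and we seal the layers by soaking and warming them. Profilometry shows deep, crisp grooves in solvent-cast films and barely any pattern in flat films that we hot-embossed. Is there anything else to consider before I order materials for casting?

Best answer: Yes, consider the depth that survives sealing. Embossing alone transfers very little, but cast-only grooves lose half to three quarters of their depth during soaking and bonding. Use casting and pressing together.

Vacuum-dry the cast dispersion on its PDMS mold at 60 °C for a week. Without peeling it, press film and mold between PTFE sheets at 90 °C for an hour, then cool and demold. Press the cover on its flat slab too. This stiffens the films and helps the channels hold their shape, possibly through densification. No pressure is established, so use the lowest that keeps your test channels open after bonding.

Soak both layers overnight in deionized water at 20 °C and bond them at 50 °C for 15 minutes. Choose your settings from bonded cross-sections, since pressed grooves may look slightly worse on the profilometer. Blow air through each submerged chip and require bubbles at the outlets only.

Keep channels narrow, because soft, wet roofs can stick to the floor. About 50 µm is a sensible starting width.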